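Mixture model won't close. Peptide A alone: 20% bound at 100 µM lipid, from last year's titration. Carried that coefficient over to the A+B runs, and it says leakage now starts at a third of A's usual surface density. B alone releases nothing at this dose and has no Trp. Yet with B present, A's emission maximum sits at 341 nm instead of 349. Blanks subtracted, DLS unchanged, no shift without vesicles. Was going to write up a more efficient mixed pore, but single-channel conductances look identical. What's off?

The carried-over coefficient is the likely error, because B appears to be recruiting more A to the membrane. The shift from 349 to 341 nm needs vesicles, and only A has Trp. If A is really 60% bound rather than 20%, the threefold discrepancy disappears and leakage starts at the usual density. That takes about a sixfold increase in partition coefficient, and it fits the unchanged conductance.

Deeper insertion of already bound A could also shift the spectrum, so 341 nm alone doesn't give a bound fraction. Last year's coefficient may also be off for today's stocks.

The test is to measure free A, with and without B, on one fresh batch of dye-free vesicles. Match your leakage concentrations and incubation, since the coefficient can also vary with peptide and lipid concentration. Fit each spectrum with two log-normal bands, fixing one to A's position and width in buffer and letting the bound band vary. The fixed band's amplitude, corrected for scattering and divided by that of the same dose in buffer, is the fraction free. Recruitment should lower it from about 80% to 40%, whereas a changed Trp environment mainly alters the bound band. If that's ambiguous, pellet sucrose-loaded vesicles and measure free A, with a lipid-free control for tube losses.

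Then replot leakage against measured bound A (total minus free) per lipid. If the curves collapse together, the write-up is synergy through enhanced binding. Any remaining gap could mean that B makes pores form more often or stay open longer, which the existing channel recordings may show.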